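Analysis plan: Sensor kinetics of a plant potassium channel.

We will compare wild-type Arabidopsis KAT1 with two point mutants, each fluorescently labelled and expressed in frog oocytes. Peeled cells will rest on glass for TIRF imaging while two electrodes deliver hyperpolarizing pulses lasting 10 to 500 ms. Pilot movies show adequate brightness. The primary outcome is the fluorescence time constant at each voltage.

Record on a high-molecular-weight polyethylenimine (PEI) cushion, and fit only those recordings. Membrane sealed to glass charges slowly, which could make different variants look alike. Albumin blocking adds too little clearance to rely on, whereas PEI, though cationic, preserves a saline-filled current path within TIRF range. Treat clean coverslips with 750 kDa PEI, about 8.6 mg/mL in saline, for 30 minutes, then rinse without drying. Accept only time constants several times longer than underside charging measured with di-8-ANEPPS. Because submillisecond control remains unverified, the fastest kinetics will require confirmation by cut-open fluorimetry.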